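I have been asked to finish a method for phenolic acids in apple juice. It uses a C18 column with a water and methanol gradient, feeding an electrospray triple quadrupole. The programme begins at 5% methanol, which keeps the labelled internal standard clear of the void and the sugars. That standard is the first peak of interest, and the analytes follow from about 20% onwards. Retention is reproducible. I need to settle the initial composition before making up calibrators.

I will stay at 5% methanol and calibrate as usual. An early standard would worry me in supercritical fluid chromatography, where CO2-rich eluent can make an electrospray pulse and scatter the areas. There I would start just below the level needed by the first analyte.

My eluent is water and methanol, so that cause is absent, and the weak start usefully separates the standard from unretained juice components. Next I will spike the standard equally into everything, fit area ratios against concentration, and run the routine precision and matrix-effect checks.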